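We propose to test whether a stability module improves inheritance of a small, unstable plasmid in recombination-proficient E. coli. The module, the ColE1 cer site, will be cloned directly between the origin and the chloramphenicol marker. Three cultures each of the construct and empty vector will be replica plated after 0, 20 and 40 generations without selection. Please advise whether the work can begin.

Review: A stability element placed hard against essential genes invites the question of whether it will interfere with them. Long-range silencing of the sort suspected with type IA partition cassettes requires a protein that loads on the insert and spreads outward. There, ParB probably represses backbone genes and conceals the benefit of partition, which is why such cassettes should be tested between lac operators, with lacIq on the vector.

Your module brings no such protein. The cer site recruits the host's XerCD recombinase and accessory factors into a local complex that resolves plasmid dimers. There is no ParB or parS, so a LacI roadblock would have nothing to contain. Clone the site directly and run the comparison as proposed.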